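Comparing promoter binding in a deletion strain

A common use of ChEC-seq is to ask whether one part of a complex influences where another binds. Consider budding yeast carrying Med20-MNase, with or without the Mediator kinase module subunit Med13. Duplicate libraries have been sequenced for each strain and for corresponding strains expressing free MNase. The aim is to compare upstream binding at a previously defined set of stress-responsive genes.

The usual first step is to divide each fusion track by its genotype-matched control. This assumes that the deletion leaves the control alone. Yet the promoter driving free MNase may respond to the mutation, and cleavage can change even after depth scaling. A stronger control then reads as lost binding, and a weaker one as a gain.

Examine protein levels by immunoblot and overlay the scaled controls. Where either differs between genotypes, use the nucleosome-depleted, normally unbound transcription end site (TES) as an internal reference.

1. Total the 500 bp upstream of each transcription start, respecting strand (U), and the 500 bp centered on the TES (T).
2. Convert to counts per million and average consistent replicates. Exclude genes whose T is too low for reproducible ratios.
3. Calculate E = log2(U/T) and compare genotypes across the gene set.
4. Display free-MNase E separately. It should be similar in both genotypes and clearly below the wild-type fusion.
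5. Repeat without TES windows overlapping a neighbor's bound upstream region.

Binding at gene ends, or selective accessibility changes there, invalidates the score. It has not been benchmarked against alternatives, so verify key conclusions by ChIP.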